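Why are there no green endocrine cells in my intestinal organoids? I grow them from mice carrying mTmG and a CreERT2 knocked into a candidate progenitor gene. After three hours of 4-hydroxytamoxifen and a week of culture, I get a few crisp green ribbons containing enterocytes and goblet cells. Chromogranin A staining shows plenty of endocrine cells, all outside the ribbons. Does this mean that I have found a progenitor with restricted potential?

You cannot tell yet. The ribbons represent only those progenitors that recombined mTmG during a brief exposure. Endocrine cells are an uncommon fate, so a small sample of clones can easily lack them. Reporter choice can change the size of that sample by an order of magnitude or more, even among Rosa26 alleles, and a crisp signal is no guide to which recombines best.

The decisive check is to give the same pulse to a different reporter.

1. Mate a driver heterozygote with an R26R-EYFP/mTmG mouse, and derive organoids from driver-positive littermates with each reporter. Match the gut region and passage.
2. Pulse them together from one batch of medium. Keep vehicle-only wells to detect leak, and confirm which cells express the driver that day.
3. At your usual endpoint, run flow cytometry and calculate labeled cells per live cell. Take the ratio between reporters for each littermate pair, using several litters.
4. If you can, repeat this in a line carrying both alleles. You will need spectral detection or filters designed to split GFP from YFP.
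5. Stain single-reporter whole mounts for chromogranin A and with anti-GFP, which boosts dim EYFP but cannot distinguish it from GFP. Image through whole organoids.
6. Calculate labeled endocrine cells divided by all labeled cells for each reporter. Confirm any hits with a second marker, such as synaptophysin.

There is too little evidence to predict the ranking for your driver, so use whichever reporter labels more in your hands. Expect the gap to narrow as recombination nears saturation. Sparse labeling remains useful if you later want to follow individual clones.

Verified endocrine descendants would rule out the restriction you propose. Their continued absence under efficient labeling would support it in these culture conditions. Until then, report them as undetected, with a contribution still possible.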